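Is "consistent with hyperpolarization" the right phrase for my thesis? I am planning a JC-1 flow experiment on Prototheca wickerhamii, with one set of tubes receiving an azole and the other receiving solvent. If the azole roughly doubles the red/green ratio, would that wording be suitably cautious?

Not with those tubes alone. In one strain of this alga, CCCP, which should depolarize mitochondria, can raise the JC-1 ratio, for unknown reasons. Yours may differ, so run CCCP alongside solvent every time. If it clearly lowers the ratio, and your azole-treated cells are intact and free of drug fluorescence, go ahead and say hyperpolarization. If that control is higher, flat or missing, drop the phrase, and don't infer depolarization either. Give the fluorescence change and the control's status, and write "a possible mitochondrial perturbation of unknown direction."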